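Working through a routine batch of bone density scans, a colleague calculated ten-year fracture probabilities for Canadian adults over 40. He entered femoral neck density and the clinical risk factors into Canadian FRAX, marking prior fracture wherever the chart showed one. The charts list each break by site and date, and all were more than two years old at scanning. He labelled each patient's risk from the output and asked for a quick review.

Some labels may be too low, because FRAX misses the lasting excess risk after repeated or clinical vertebral fractures. He should count diagnosed low-trauma breaks, omitting skull, neck, hands, ankles and feet. Major osteoporotic probability needs multiplying by 1.3, once, for anyone with a clinical vertebral fracture or at least two breaks. Hip probability needs multiplying by 1.7 only for those with at least two. One hip fracture alone needs no correction. He should then relabel, retaining the originals for comparison, as these approximate factors await outside validation.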